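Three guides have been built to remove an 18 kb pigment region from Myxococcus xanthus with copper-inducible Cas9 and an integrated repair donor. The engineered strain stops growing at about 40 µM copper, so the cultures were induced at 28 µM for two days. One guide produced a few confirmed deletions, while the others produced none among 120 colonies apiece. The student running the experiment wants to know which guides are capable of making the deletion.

Each deletion colony descends from a cell that was cut, repaired and able to regrow. Weaker guides probably need more Cas9 to cut. Regrowth, however, can wait until the copper is gone. It follows that 40 µM limits continuous growth without setting the ceiling for editing.

Grow the cells without copper, wash them, and induce at 200 µM for four hours, about one generation. Wild-type cells tolerate roughly 500 µM. Plate in copper-free soft agar and screen about 300 colonies per guide before rejecting any. These settings rest on little evidence, so compare survival and deletions against 28 µM.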